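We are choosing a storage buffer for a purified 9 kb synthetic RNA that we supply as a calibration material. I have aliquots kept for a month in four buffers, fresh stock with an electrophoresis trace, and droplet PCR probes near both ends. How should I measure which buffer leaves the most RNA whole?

Most people would first make hexamer or oligo(dT) cDNA, but incomplete copies could hide half your intact molecules. Instead, put dilute RNA straight into one-step droplets. Calculate linked copies per droplet as λ5 + λ3 − λany, where each λ is −ln(1 − positive fraction) for the 5′ end, 3′ end or either. Divide by λ3 to compare buffers. Reserve two-step, using SuperScript IV and one gene-specific 3′ primer, for overlapping cellular transcripts below about 3 kb. Either workflow can exaggerate damage, and labs disagree inexplicably, so first check your fresh stock against its trace.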